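Fluorescent tagging is meant to show where a protein goes and when. In Dictyostelium amoebae, however, overproducing a tagged protein can stretch its short stop at the centrosome, the cell's microtubule organiser, into apparently permanent residence, so that every stage looks the same.

Electrical recording has a similar difficulty. Magnesium-ATP curbs native TRPM6/TRPM7 channels in mouse trophoblast stem cells, but is reported to leave overexpressed ones unaffected, and nobody is sure why. The mechanisms may differ, but in each case high expression conceals a real distinction.

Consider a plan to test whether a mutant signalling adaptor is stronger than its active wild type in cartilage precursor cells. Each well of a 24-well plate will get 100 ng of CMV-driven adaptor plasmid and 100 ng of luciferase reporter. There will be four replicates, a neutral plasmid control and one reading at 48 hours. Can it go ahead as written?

Two days of heavy expression could blur these variants just as abundance blurs cell-cycle stages or recording conditions, producing a false verdict of no effect. In pre-osteoblasts, a difference of about threefold can disappear within 24 hours, probably by saturation. Cartilage cells may behave otherwise, so first check whether an earlier reading or smaller dose separates the pair:

1. Add a harvest at about 9 hours, shifting later if signals barely exceed control.
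2. Run a 24-hour twofold series from 6 ng of adaptor plasmid, balanced with neutral DNA.
3. Take ratios where both responses are still growing and blots show equal protein, quoting the time and dose for each.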